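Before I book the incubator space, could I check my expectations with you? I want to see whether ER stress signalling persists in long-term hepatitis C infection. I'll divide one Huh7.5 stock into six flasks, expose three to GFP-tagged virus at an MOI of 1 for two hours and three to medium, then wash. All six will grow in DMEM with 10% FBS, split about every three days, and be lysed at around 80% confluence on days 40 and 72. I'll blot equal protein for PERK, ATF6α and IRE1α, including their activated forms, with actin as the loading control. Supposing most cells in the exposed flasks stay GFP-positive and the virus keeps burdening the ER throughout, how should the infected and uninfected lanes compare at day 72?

When unfolded proteins accumulate in the ER, PERK and IRE1α autophosphorylate and ATF6α is cleaved, so the activated forms track ongoing stress. Could ten weeks of culture raise them by itself? It might shift the baseline, but your uninfected flasks share the stock, medium, splitting schedule and harvest density, so that drift would appear in both sets of lanes. Regular splitting also limits starvation and crowding.

With the virus still burdening most cells at day 72, I'd expect **more phospho-PERK, phospho-IRE1α and cleaved ATF6α in the infected lanes** than in the same-day controls, with similar actin. Total levels needn't rise, and full-length ATF6α may dip as it is cleaved. Go ahead and book the space.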